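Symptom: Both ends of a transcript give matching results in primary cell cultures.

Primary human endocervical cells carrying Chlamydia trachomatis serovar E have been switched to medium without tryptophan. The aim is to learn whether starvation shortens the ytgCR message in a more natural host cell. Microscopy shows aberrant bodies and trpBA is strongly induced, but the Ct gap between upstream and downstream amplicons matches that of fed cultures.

Repeat with indolmycin in tryptophan-free medium to block tRNA charging, piloting from 120 µM. Include fed and withdrawal-plus-vehicle wells. Withdrawal alone can trigger persistence and raise trpRBA some 100-fold without downstream transcript loss, so neither marker validates your result.

Demand a control for that loss itself, such as ytgD:ytgA dropping below the fed value. Then compare 2^(Ct5′ − Ct3′) across the tryptophan codons, and confirm with titrated interferon-gamma. This advice rests on limited serovar L2 evidence. Until you have checked your system, record "no polarity detected under medium-only limitation."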